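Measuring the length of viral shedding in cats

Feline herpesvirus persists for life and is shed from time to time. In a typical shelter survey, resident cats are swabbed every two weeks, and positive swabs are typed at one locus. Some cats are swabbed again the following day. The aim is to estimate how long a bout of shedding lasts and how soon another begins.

Reactivated virus carries the same type as before, so a negative swab between two positives may mean either a missed detection or a real pause. The natural analysis reconstructs the hidden bouts and quotes their fitted mean. In relapsing malaria, where records have this structure, that analysis tends to break long episodes apart and underestimate both their length and the time to recurrence. Whether it does so in cats must be checked.

Begin by estimating detectability from the paired swabs. Fit acquisition, reactivation and bout timing by MCMC, giving bouts a Weibull distribution with mean d, shape k and scale d/Γ(1+1/k).

The decisive step is to test the fit against known answers. Simulate the survey over a grid of d, k, detectability and reactivation rate, letting d reach several multiples of its estimate. Hold the priors fixed and refit. Any setting that yields the observed estimates remains a candidate.

Until this exercise shows that long bouts are measured correctly, read both fitted times as probable minimums. A narrow credible interval does not exclude much longer shedding.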